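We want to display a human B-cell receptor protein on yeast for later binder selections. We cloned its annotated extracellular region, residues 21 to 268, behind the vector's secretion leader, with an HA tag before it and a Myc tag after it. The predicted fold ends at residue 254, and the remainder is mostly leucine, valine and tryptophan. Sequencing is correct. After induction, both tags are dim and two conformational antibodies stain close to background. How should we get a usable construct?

Start from what produces each signal. A tag is stained only if the fusion reaches the cell surface, so its signal is proportional to the number of displayed molecules carrying it. A conformational antibody also needs the fold, giving approximately:

antibody signal ∝ molecules displayed × fraction folded.

Anything that holds the fusion inside the cell therefore lowers all these signals, including that of the N-terminal tag. Weak antibody staining alone cannot convict the fold.

Now consider the insert. An extracellular annotation describes membrane topology and can extend beyond the folded domain. Residues 255 to 268 form a hydrophobic tail, and such a tail, like a retained native signal peptide, can strongly reduce both tags and nearly abolish antibody binding. Aggregation and retention are the probable cause. The evidence comes from one protein and the mechanism is untested, so measure the effect.

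1. Inspect both ends, keeping the native signal peptide out. Choose a cut near residue 254, using exon junctions as candidates and preserving the fold, structural cysteines and required epitopes.
2. Compare trimmed and untrimmed constructs in three independent inductions. Set voltages with a separate, well-displayed control.
3. Stain both tags and use both antibodies. For each stain, calculate R = geometric mean fluorescence of the construct ÷ that of the trimmed construct.
4. Read low R for both tags as poorer display, and still lower antibody R as suggesting poorer folding too. Loss of Myc alone suggests truncation.
5. Heat displaying cells for ten minutes at about 45 to 75 °C, cool them, and confirm that antibody binding falls.
6. Keep the construct with the best binding and display.

If trimming restores display but binding stays weak, mutagenize the trimmed gene at about three nucleotide changes per gene and sort for binding relative to display. Check hits with an antibody unused in sorting, a heat denaturation curve and size-exclusion chromatography of soluble protein.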